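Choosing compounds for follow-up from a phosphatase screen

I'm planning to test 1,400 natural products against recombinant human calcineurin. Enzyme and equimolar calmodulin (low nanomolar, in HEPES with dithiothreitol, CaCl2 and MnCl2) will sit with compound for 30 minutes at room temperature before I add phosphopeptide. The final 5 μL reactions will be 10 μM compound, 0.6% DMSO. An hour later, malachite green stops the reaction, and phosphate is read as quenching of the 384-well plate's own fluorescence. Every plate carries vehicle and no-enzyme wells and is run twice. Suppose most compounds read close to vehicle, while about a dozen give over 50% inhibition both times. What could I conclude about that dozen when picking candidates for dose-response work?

The useful question is what a compound well contains that a vehicle well doesn't. DMSO could depress calcineurin activity, but provided your vehicle wells also contain 0.6%, that loss cancels in percent inhibition. It would have to nearly collapse the gap between vehicle and no-enzyme wells to matter, which is unlikely at this concentration and would be obvious on every plate. Most compounds reading close to vehicle also argues against a solvent mismatch.

The compound's own optical properties don't cancel. Here, less phosphate means more fluorescence, so a coloured compound would tend to hide inhibition, while a fluorescent one could mimic it. To fake a hit, though, it would have to restore half the assay window from 10 μM or less, in strong acid, at the wavelengths you read. That should be uncommon, and adding each hit to a phosphate standard without enzyme will expose it.

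The larger uncertainty is how a compound lowers phosphate release. With calmodulin at low nanomolar levels, a calmodulin antagonist can score just as a calcineurin binder would. Quinones can redox cycle with dithiothreitol and oxidise the enzyme, and aggregates can sequester it. These effects would repeat in both runs, and in a natural product library they could well account for several of your twelve. That limits what you can say about mechanism, but such compounds are cheap to sort out during follow-up.

I would treat the dozen as reproducible primary hits against calmodulin-activated calcineurin and take them all into dose-response work, ideally from fresh stocks. Those with ordinary inhibition curves should have IC50 values below roughly 10 μM, although direct binding and selectivity remain unshown. Alongside the curves, run the phosphate-only check and retest with excess calmodulin, with catalase, and with about 0.01% assay-compatible detergent. Give priority to compounds whose potency survives those changes.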